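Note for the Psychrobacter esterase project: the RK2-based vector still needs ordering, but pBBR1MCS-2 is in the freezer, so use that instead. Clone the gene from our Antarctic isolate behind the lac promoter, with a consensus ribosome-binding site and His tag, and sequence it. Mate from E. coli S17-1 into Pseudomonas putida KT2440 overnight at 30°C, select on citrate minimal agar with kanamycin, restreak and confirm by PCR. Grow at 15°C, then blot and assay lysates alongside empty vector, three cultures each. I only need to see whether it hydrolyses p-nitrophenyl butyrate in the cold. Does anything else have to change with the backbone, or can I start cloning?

The new backbone has to transfer, replicate and be selectable. pBBR1MCS-2 carries a mobilisation region that works with the RP4 transfer functions in S17-1, replicates in KT2440 and confers kanamycin resistance, so all three requirements are met.

Will the donor survive selection, given that it carries the same resistance? It should not form colonies, because E. coli cannot ordinarily use citrate aerobically and S17-1 also needs supplements absent from minimal agar. KT2440 grows on citrate, and restreaking followed by PCR deals with carryover and confirms the insert.

Does expression need anything extra? The vector provides the lac promoter, and neither it nor KT2440 supplies the lac repressor, so transcription should proceed without IPTG. The promoter is only moderately active in Pseudomonas, but the added ribosome-binding site supports translation and p-nitrophenyl butyrate gives a sensitive assay. Copy number may differ from that of the RK2 vector, which would matter for comparing expression between backbones but hardly for detecting activity.

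Could mating at 30°C harm an Antarctic enzyme? It might unfold protein made that night, but only the DNA needs to come through that step. The enzyme you assay will be newly made during growth at 15°C, a temperature KT2440 tolerates well.

The likeliest misleading signal is background hydrolysis, since P. putida has its own esterases and the substrate also breaks down spontaneously. Empty-vector lysates assayed alongside capture both, and three cultures each will show whether an increase stands clear of ordinary variation. Should there be no increase, the His blot will help distinguish absent protein from protein that was made but shows no detectable activity. A clear increase in the cold assay would answer your question without purification or kinetics.

Nothing in the workflow depends on an RK2 replicon, so there is no reason to wait for the order. Start cloning into pBBR1MCS-2 as written.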